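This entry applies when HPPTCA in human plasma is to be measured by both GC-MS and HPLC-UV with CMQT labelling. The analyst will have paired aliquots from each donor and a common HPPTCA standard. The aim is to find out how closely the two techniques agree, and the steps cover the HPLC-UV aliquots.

1. Reduce samples and calibrators, then allow five minutes with CMQT at pH 7.4 before adding perchloric acid. This labels cysteine, but leaves HPPTCA labelling unfinished.
2. Keep every mixture at room temperature for five hours, because the HPPTCA peak grows for about that long even though cysteine looks settled. Rushed samples read low and rushed calibrators push later results high, either of which would distort the comparison with GC-MS.
3. Centrifuge and inject within the following 48 hours, when the response is stable. Pair these values with the GC-MS results.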